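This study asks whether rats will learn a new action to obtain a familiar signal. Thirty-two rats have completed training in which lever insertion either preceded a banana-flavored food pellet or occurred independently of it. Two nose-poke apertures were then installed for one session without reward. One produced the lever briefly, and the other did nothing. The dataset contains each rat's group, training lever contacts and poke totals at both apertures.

Counting active pokes alone would confuse general activity with reinforcement, so we will compare active-minus-inactive scores between paired and unpaired rats.

With ethanol cues, one laboratory's work suggests planning about four daily tests, because preference may appear only in some later sessions and only in sign-trackers. Aperture exploration is an unproven explanation, and brief habituation is no guarantee against that delay. Our lever predicted food, and food cues commonly work in one session with no habituation described. We will therefore analyze this session as usual, checking the estimate and its confidence interval because laboratories differ.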